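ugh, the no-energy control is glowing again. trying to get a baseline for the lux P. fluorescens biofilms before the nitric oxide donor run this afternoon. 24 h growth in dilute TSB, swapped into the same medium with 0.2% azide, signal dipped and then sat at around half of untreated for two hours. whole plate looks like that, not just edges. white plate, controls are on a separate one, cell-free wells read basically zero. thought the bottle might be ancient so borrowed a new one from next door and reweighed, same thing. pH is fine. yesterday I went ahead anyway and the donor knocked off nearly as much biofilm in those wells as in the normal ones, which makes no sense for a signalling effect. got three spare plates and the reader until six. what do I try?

Try much more azide, because 0.2% is only a preservative dose. Established Salmonella biofilms can need about 6% (w/v) for two hours, though yours may differ. Pseudomonas has a branched respiratory chain that can partly bypass azide, and TSB keeps supplying fuel. Yesterday's result therefore doesn't rule out signalling.

- Use plate one now to compare 0, 0.5, 2, 4, 6 and 10% azide in dilute TSB, reading every 15 minutes for two hours. These amounts are potentially lethal, so weigh in a fume hood and wash out before any acid step. Pick the lowest dose that holds light near background, then check biomass, since poisoning or starvation can itself detach films.
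- To save time, pretreat plate two alongside at 6% (0.60 g made up to 10 mL). Once dark, run with and without donor, keeping azide present because inhibition is reversible. Include unpoisoned wells, azide washout wells to check recovery, a 5.4% NaCl salt control, spent donor and, if available, donor with the NO scavenger carboxy-PTIO.
- Keep plate three as the fallback. Compare 50, 100 and 200 µM CCCP (Pseudomonas can pump it out) in both dilute TSB and carbon-free salts at pH 7, with matched DMSO at 1% or less. Read for 30 to 45 minutes, then test the donor with CCCP present. If there's no CCCP, try azide in carbon-free salts. Chilling is less informative because it also slows NO release.

If detachment stops in the dark wells, that supports an active response. If spent donor strips the films too, suspect the donor's byproducts or solvent. Light is only a proxy for energy, so confirm with an ATP assay later.

If nothing goes dark in time, run the spent donor and scavenger comparisons today and label the azide wells as partially inhibited.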